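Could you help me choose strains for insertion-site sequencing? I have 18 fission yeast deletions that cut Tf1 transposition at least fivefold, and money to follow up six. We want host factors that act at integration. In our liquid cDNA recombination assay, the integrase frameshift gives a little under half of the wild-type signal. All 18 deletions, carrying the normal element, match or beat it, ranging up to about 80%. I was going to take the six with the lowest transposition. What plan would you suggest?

Recheck which strains qualify before ranking them, or you may spend the budget on mutants that deliver too little cDNA. Integrase protein promotes recombination even without catalysis. Your deletions carry intact integrase, whereas the frameshift removes it. A block confined to integration should leave about two-thirds of wild-type recombination, so a strain matching the frameshift is roughly a third short.

Make several integrase active-site substitutions, and confirm that they abolish integration while keeping protein levels normal. Assay them beside wild type, the frameshift and your deletions, counting recombinants per viable cell. Their mean relative to wild type is your baseline, B. Measure it yourself, because the two-thirds figure rests on few alleles.

Keep deletions above a cutoff slightly below B, guided by your scatter, such as 0.60 if B is 0.67. Blot for Gag and integrase, set aside strains with either down twofold or more, and check mature cDNA by DNA blot.

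Then sequence up to six survivors with the lowest transposition. They are late-step candidates, with a direct role in integration still unproven.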